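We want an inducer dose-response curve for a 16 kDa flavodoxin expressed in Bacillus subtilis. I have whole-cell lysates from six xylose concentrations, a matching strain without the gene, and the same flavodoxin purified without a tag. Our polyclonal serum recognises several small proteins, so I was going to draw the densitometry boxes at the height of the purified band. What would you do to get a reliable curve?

Position your boxes using flavodoxin mixed into the gene-free lysate. Cell contents can make a small protein run high, so boxes level with pure protein could miss it or capture a neighbour. Add a comparable amount of standard before the sample buffer, keeping cell equivalents equal. On your first gel, run this beside pure standard, your series and unspiked gene-free lysate. Quantify the band that matches the added protein and is missing from the unspiked control. Evidence for such shifts comes from one other protein, so compare your pure and spiked lanes over repeat runs.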